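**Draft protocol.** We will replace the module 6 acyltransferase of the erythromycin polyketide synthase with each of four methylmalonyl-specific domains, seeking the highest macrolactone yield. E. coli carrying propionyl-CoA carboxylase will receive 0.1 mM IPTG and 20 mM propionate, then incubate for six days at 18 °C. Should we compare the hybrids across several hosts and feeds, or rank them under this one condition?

**Comments.** A single feed can misrepresent a replacement part if that part needs something the feed neglects. Malonyl-specific swaps suffer this way: with little malonyl-CoA available, they can make mostly methyl product unless given malonate, its importer MatC and the ligase MatB.

These four domains create no such demand. They use methylmalonyl-CoA, just as the original does, and propionate provides it. Take the second option.

1. Grow each hybrid and the parent in triplicate with the stated feed.
2. Harvest together and quantify macrolactone against one calibration curve.
3. Rank by mean titre and carry the best hybrid forward.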